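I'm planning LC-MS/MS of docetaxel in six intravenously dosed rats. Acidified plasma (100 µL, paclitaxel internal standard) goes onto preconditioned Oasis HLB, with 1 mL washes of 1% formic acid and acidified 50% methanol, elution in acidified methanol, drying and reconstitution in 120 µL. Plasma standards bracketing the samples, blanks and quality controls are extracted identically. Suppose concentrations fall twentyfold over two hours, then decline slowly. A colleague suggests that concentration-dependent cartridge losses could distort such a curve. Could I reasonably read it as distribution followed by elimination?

Cartridge losses would bend the curve only if they varied between samples and escaped correction by both the internal standard and the calibration. Overloading is the obvious route, but even at a rough early concentration of 10 µg/mL, 100 µL contains just 1 µg of docetaxel, against a typical sorbent capacity of hundreds of micrograms or more. The plasma load is the same throughout, and hydrophobic docetaxel should largely stay bound in 50% methanol and elute in methanol.

Any modest loss should be shared by paclitaxel and reproduced in the identically extracted standards. Creating a false bend in a twentyfold decline would take a severalfold recovery error, which would be conspicuous in the calibration and quality controls. The colleague's mechanism is therefore very unlikely to explain the shape.

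A separate possibility is that carryover or background creates a floor resembling a slow tail. However, the slow phase begins at about 5% of the initial concentration, whereas carryover is usually a small fraction of a percent. It could matter only for the lowest late samples, and a blank after the top standard would reveal it.

With acceptable blanks and quality controls, the curve can reasonably be read as rapid distribution followed by slower terminal elimination, as expected for a lipophilic, extensively tissue-bound drug. Elimination also contributes to the early fall, and the terminal slope reflects return from tissues as well as clearance, so a two-compartment model is a sensible starting fit.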